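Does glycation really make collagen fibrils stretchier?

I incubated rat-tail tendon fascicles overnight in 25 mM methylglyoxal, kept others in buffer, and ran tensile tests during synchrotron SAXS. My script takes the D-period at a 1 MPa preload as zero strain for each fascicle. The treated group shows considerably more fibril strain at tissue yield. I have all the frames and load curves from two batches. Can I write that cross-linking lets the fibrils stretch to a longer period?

Best answer: That sentence could credit your fibrils with finishing longer when they merely started shorter. Methylglyoxal at such doses can lower the preload period, D₀, by 1–2 nm. Untreated fibrils only gain around 2–2.5 nm up to yield, so the shift alone could nearly double your percentage. Its size isn't firmly established, so compare your own D₀ values first.

If they barely differ, keep your analysis. If they differ appreciably, replot stress against D in nanometres. Subtracting D₀ without dividing won't help, and borrowing the control D₀ gives negative strains under tension.

Read D at tissue yield, using a 0.2% offset throughout and two Gaussians for any split peak. Then calculate the treated-minus-control differences in Δextension = ΔD_yield − ΔD₀, each with a confidence interval and with batch in the model. Your sentence needs ΔD_yield to be convincingly positive.

For stiffness, quote the steepest slope of smoothed fibril stress against D, in MPa/nm. Your percentages can go alongside, since they still describe extension from the mounted state.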